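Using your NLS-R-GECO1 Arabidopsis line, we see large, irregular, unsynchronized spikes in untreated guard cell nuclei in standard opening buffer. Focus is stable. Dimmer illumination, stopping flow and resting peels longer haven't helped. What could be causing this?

These are most likely real calcium transients driven by the calcium in your opening buffer. Their lack of synchrony fits, and your checks already argue against light, flow and recent handling. I'd consider these causes, in order:

1. The buffer is acting as a stimulus. Even 20 µM CaCl2 can drive nuclear spikes, despite 50 mM KCl. Open stomata in the full buffer, then record in the same buffer without added CaCl2 (10 mM MES, 50 mM KCl, 1% sucrose, pH 6.15). Recipes vary, so check your potassium too, as low levels hyperpolarize guard cells and promote calcium entry.

2. The cells are responding to a closing signal. Water stress raises endogenous ABA, and changes in CO2 also alter spiking. Use well-watered plants at a consistent time of day, and preincubate peels in the light for two to three hours in an unsealed dish.

3. Some cells are damaged. Suspect this if activity clusters near torn edges or nuclei stay bright. Choose open, turgid stomata in the middle of the peel, or try intact leaf pieces.

Sensitivity may vary between setups, so record sister peels with and without added CaCl2 for the length of your experiment. Omission alone should flatten the traces. If it doesn't, rinse out any calcium carryover, then test 100 mM KCl or 1 to 2 mM EGTA, with the pH readjusted. If EGTA silences the spikes, they depend on external calcium. If they persist, image a calcium-insensitive nuclear fluorescent protein, since nuclei can move out of a thin optical section even with stable focus. Opening the pinhole helps with that. R-GECO1 is also pH sensitive, so a ratiometric calcium reporter is a useful final check.

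A quiet baseline is worth having, because background spikes inflate peak counts and F0 and can hide treatment or genotype differences. Keep it to about five minutes, as prolonged calcium removal, like high potassium, could blunt the response you want to study. Deliver treatments in the same buffer, since restoring calcium adds a second stimulus, and confirm that wild-type cells still respond. Compare the change in mean ΔF/F0 against time-matched mocks, using plants as replicates. Keep any remaining spontaneously active cells in, as excluding them biases the comparison.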